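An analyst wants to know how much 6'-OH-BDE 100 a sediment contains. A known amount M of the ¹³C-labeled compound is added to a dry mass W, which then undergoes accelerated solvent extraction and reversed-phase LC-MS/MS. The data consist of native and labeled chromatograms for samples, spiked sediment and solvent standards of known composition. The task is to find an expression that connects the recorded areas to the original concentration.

Integrating only the standard's main peak misses analyte, because extraction enhances conversion of both forms into an unidentified, slightly earlier-eluting OH-pentaBDE.

If a fraction f converts, native amount N leaves parent signal proportional to (1 − f)N, which may become undetectable. Adding the product's fN restores N, and the label likewise returns to M.

Therefore, find both peaks from each injection's labeled trace and calculate R = summed native areas/summed labeled areas. Identically processed standard traces give R = a(N/M) + b, so C = [(R − b)/a] × M/W.

This assumes similar responses, which is unverified, so check matrix spikes.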